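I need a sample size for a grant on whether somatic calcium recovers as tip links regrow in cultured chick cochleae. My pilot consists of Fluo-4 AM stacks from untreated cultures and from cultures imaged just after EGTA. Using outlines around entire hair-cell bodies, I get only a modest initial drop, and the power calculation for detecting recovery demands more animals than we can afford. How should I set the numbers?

Remeasure the pilot before budgeting animals. Your outlines include the upper soma, where dye apparently trapped in organelles stays bright after tip links break, shrinking the percentage drop available to recover.

In side views, box each cell from halfway down to just inside its base, lowering the top edge equally across groups if puncta intrude. Divide mean intensity by the matched control mean. Expect roughly a halving, but verify this in your cultures. Recalculate power using that drop, the fraction of recovery you need to detect, and the new between-animal variation.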